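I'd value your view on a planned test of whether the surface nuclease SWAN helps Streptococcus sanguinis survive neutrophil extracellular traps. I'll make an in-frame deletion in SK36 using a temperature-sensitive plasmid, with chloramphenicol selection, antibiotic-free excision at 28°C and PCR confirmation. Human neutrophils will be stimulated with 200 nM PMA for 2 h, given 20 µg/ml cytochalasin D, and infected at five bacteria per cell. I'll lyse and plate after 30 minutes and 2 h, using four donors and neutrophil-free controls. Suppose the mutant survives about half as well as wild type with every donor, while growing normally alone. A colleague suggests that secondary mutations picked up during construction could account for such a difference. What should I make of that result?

The final colony count traces back to one constructed clone, so any secondary mutation in it would appear with every donor. The question is how likely such a mutation is. Transformation, integration and excision might span roughly 100–200 generations. At a rough 0.001–0.003 mutations per genome per generation, the clone would carry zero or perhaps one additional change. Only a small fraction of random changes would halve survival with neutrophils while sparing growth, putting this explanation at around a percent or less. Chloramphenicol selects for the supplied resistance gene, and growth at 28°C is not mutagenic. Excision removes the vector, while the in-frame design makes effects on downstream genes unlikely.

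Once added to the wells, bacteria can grow, be ingested, be trapped or be killed outside the cells. The neutrophil-free controls account for growth, and cytochalasin D largely removes ingestion. PMA-stimulated cells also release oxidants and granule proteins, but losing a surface nuclease has a much more direct connection to DNA traps than to those defences.

At harvest, live bacteria still bound together in DNA could be left in the well or plate as a single colony. This could inflate the apparent killing of the mutant, so thorough recovery and dispersal, helped by DNase at harvest, are worthwhile. Even that contribution would reflect a failure to escape traps, so it bears on the mechanism more than on whether SWAN is responsible.

The result is best read as good evidence that SWAN helps S. sanguinis withstand neutrophil extracellular traps, with about a twofold advantage in recoverable bacteria under these conditions. Secondary mutation is a remote explanation and does not change that reading. Complementation or an independently made deletion would formally settle the colleague's point, and either would be expected to confirm the attribution to SWAN.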